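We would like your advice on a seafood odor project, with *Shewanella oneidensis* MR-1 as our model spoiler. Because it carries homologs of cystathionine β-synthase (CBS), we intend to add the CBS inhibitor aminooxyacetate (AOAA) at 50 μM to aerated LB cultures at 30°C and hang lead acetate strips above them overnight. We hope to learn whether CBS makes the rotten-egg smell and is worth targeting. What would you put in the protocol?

Prepare for darker strips. In those conditions AOAA increases H₂S release from MR-1. Its CBS homologs are annotated as cysteine synthases, which ordinarily consume sulfide, and deleting one of the genes, *cysK*, increases release as well. A target chosen by homology can send the odor either way.

Run treated and untreated cultures together, read the strips before they saturate, and compare H₂S per unit of cell density. An overnight exposure could blacken both and conceal the difference. Accept a reproducible increase as real, then try measuring a *cysK* deletion and its complemented strain beside the wild type.

Is that sure to explain the result? You can rely on the rise with AOAA in this setup, and on restored *cysK* reversing the mutant's rise. The strain comparison is a workable test of whether the gene holds net release down, but it won't reveal what AOAA acts on. Blocked sulfide consumption by CysK is only the likely explanation.

Drop AOAA as your odor-suppressing treatment here, and don't select CBS as a target from its effect.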